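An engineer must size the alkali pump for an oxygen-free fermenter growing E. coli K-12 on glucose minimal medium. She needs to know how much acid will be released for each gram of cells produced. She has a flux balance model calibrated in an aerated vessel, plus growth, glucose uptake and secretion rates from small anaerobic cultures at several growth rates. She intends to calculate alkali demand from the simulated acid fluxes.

Fitted ATP maintenance is a remainder: J = modelled ATP production − explicit costs. Any overestimate of respiratory ATP therefore enters J, which totals about 70 mmol/gDW/h in fast aerobic growth but about 20 anaerobically, almost regardless of growth rate. Paying the aerobic charge by fermentation inflates acid per gram, and hence alkali demand.

So replace it. Close oxygen, fix measured growth and succinate, and adjust J until minimum glucose uptake matches each culture. Refit both terms of J = NGAM + GAM × growth rate. Laboratories disagree, so verify against withheld acetate and formate rates before sizing the pump.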